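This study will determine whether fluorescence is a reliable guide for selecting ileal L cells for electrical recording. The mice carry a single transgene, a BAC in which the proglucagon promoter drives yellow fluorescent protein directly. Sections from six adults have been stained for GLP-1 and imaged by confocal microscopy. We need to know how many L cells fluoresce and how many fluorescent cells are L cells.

Analysis will use ordinary GLP-1 colocalisation. Mesenchymal stains and separate lamina propria scoring become necessary when BAC proglucagon-Cre activates a permanent reporter, because that driver also marks hormone-negative cells in villus cores. These animals have no Cre. Their fluorescence reflects current promoter activity, which does not mark that population, so the existing stain is sufficient.

For each mouse, we will divide double-positive cells by all GLP-1-positive cells to obtain coverage, and by all fluorescent cells to obtain specificity. Both proportions will be summarised with the mouse as the unit of replication.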